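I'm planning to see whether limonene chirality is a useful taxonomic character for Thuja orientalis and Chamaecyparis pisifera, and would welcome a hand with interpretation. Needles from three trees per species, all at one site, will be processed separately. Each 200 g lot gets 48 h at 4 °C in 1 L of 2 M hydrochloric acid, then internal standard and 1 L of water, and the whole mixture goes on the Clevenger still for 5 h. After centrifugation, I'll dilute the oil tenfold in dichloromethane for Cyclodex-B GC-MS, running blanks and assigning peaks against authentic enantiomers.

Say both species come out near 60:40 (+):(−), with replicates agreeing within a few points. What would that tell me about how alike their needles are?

It would tell you very little about the needles, because this preparation could push both species towards 60:40 from quite different starting ratios.

Five hours of boiling in water alone would usually leave limonene's chirality largely intact. Here, however, the acid goes into the still, so you would be boiling the terpenes in roughly 1 M HCl. Under those conditions, limonene undergoes protonation, hydration and double-bond migration, which consume it and can scramble its stereocentre. Acid also opens α-pinene, often a major component of these conifer oils, to give limonene, terpinolene and α-terpineol. If pinene is much more abundant than native limonene, even modest conversion could supply much of your limonene peak.

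Your ratio would therefore reflect surviving, racemised and newly formed limonene in unknown proportions. Replicates could agree because they all underwent the same chemistry, and neither blanks nor directly injected standards would reveal the change.

I would drop the acid and distil fresh needles in water or neutral buffer, checking a subset against a cold solvent extract. To see what the acid does, take pure (+)-limonene and α-pinene separately through the original procedure, looking for (−)-limonene from the first and any limonene from the second.

If both species still give 60:40 without acid, you could conclude that limonene chirality does not distinguish these trees at this site.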